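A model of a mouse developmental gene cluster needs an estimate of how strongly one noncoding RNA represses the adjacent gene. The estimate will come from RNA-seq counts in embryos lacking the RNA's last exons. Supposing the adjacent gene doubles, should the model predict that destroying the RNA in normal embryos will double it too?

A gene's count sums reads regardless of where their transcripts began. Deletions can lengthen other transcripts into a gene, as happens at mouse Hotair, even with a divergent neighbor. Therefore:

Mutant count = gene's own reads + incoming reads.

A doubling cannot tell you which term grew. Incoming transcripts must cross the intervening DNA, however, so plot each strand's coverage across the entire interval in matched mutant and normal embryos. If mutant-only transcription reaches the gene, treat it as a candidate cause. Enter the doubling as that allele's effect, and withhold the prediction.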